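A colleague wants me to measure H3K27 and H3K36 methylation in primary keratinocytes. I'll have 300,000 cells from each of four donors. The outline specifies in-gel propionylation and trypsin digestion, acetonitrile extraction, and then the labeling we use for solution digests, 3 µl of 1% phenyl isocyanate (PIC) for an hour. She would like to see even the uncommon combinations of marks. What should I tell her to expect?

Cell number is the obvious concern for this peptide, but 300,000 comfortably exceeds the roughly 100,000 needed for full coverage.

Having enough peptide doesn't ensure that enough gets converted, though, and our conversion step has been lifted from another workflow. What counts as ample reagent in a clean mixture may be too little in one containing leftovers from other procedures. Gel residue might use up PIC in this way, although I know of no test of that idea.

As written, the outline would give labeled peaks with unlabeled counterparts elsewhere in the chromatogram. This peptide is already spread over many methylation states, and dividing each again could hide the very combinations she wants.

I'll tell her that the solution recipe leaves gel-extracted peptides partly unlabeled, and that extra minutes alone are no assured fix. Instead I'll add 3 µl of freshly made 5% (v/v) PIC in acetonitrile to each 10 µl of buffered peptides, in the hood, and incubate at 37 °C for 90 minutes. The supporting evidence comes from a single laboratory, so I'll compare both recipes on spare gel-processed cells before promising her any particular gain.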